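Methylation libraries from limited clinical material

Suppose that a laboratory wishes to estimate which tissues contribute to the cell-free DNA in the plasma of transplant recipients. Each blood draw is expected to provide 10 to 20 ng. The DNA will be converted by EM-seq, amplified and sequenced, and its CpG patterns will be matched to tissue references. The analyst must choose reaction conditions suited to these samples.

Reaction conditions depend on the length of the DNA as well as its amount. Where a small sample consists of multi-kilobase molecules that are to be amplified at that length, raising the formamide to about 67% and lowering the denaturation temperature to 80 °C increases library yield.

Plasma DNA falls outside that description. Most of it circulates as pieces of roughly 170 bp, and no choice of solvent or temperature can rebuild long strands from them. The ordinary short-read procedure serves such material well.

The fragments are end-repaired and ligated to adapters without shearing. They are next oxidized with TET2, purified on beads, and denatured for 10 minutes at 85 °C in 20% formamide. Rapid chilling is followed by APOBEC treatment, purification and indexing PCR, with the cycle number matched to the input. An unmethylated control carried through the procedure reports how complete deamination was.

The laboratory should therefore prepare its plasma samples with standard denaturation and sequence them on a short-read instrument.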